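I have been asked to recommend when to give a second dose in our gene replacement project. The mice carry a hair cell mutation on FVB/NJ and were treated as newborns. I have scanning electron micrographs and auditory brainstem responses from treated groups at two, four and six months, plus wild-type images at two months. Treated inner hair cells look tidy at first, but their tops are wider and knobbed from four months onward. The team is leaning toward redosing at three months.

I recommend collecting four- and six-month wild types before choosing any redosing date. In FVB/NJ mice, normal inner hair cell cuticular plates can widen and acquire a knob by about four months, then overhang supporting cells by six, while hearing stays good. Against our two-month reference, even a lasting rescue could appear to wear off.

First, I will match the controls to the treated groups for background, age and cochlear position, and record their brainstem responses. The normal change is known from only one colony, and its size and exact onset are unsettled, so I need to confirm it in ours.

Next, I will measure apical area and note knobs separately, at a fixed viewing angle, and derive criteria for each age from its controls. A rule that flags many older wild types is probably detecting age and needs revising.

Surface pictures may still leave normal knobs and returning disease indistinguishable. For those cases I need radial sections for transmission electron microscopy. A dense, homogeneous plate supports normal aging, even if it overhangs a neighbor. A plate that is interrupted or displaced to the cell border, with the apex protruding into the scala media, supports pathology.

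I will also label actin, spectrin and microtubules for confocal imaging. The first two should fill the plate except at the former kinocilium site, with microtubules around the rim. Central gaps containing microtubules indicate remodeling. That distinction is established only up to two months, so the older controls must validate it.

Finally, I will divide affected cells by cells examined, separately for plates and bundles, and plot both against amplitude loss at the corresponding frequency. Bundle damage may follow hearing more closely, and good responses cannot vouch for the plates.

These data will support fading rescue only if treated mice increasingly depart from wild types of their own age.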